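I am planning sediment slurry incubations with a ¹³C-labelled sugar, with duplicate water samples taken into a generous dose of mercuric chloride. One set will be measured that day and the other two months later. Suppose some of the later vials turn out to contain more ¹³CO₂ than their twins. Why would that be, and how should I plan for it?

Leftover label may be respired during storage. Signs of this do turn up in poisoned samples from sucrose-amended seagrass slurries. The reason is unsettled: activity at the full dose is an untested idea, and low doses, missed doses or poor mixing are also candidates.

Check each addition and mix thoroughly. At every sampling, including the start, promptly freeze a parallel aliquot and measure its sugar, a safeguard already practised but never weighed against poisoning only. Remove and report vials whose inorganic ¹³C, after background subtraction, exceeds the labelled carbon consumed by more than measurement error.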